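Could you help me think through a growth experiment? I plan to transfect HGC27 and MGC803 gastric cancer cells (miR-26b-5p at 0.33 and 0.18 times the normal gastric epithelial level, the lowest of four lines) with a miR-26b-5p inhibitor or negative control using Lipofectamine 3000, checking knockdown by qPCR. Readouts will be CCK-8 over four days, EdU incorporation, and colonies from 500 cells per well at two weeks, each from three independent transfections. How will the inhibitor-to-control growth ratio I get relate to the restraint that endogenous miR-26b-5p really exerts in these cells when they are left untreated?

The ratio should be a fair but somewhat conservative measure of that restraint. A reproducible value above 1 means that endogenous miR-26b-5p holds growth back, and the full effect is probably larger because some cells escape transfection and inhibition is incomplete.

You might wonder whether choosing the two lowest expressers distorts the result. It would matter if you were extrapolating to normal epithelium or to lines with more of the microRNA, but you are asking about these cells. Whatever remains at 0.33 and 0.18 times the normal level is exactly the pool whose effect you want to measure. If it does little, a ratio close to 1 is the correct answer. Both arms also share the Lipofectamine and oligonucleotide exposure, so transfection stress largely cancels.

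EdU at about 48 to 72 hours will give the most direct view of proliferation while inhibition is strong. The CCK-8 ratio compounds over time, so compare growth rates from the curves: an extra 0.1 doubling per day gives a ratio of roughly 1.3 by day four. Colonies will mainly reflect an early advantage, since the inhibitor is diluted over two weeks of division.

Don't scale the ratio by the qPCR knockdown percentage, because inhibitors can sequester a microRNA without degrading it and can interfere with its detection. Report the ratio as measured, as an approximate lower bound on the restraint in each line.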